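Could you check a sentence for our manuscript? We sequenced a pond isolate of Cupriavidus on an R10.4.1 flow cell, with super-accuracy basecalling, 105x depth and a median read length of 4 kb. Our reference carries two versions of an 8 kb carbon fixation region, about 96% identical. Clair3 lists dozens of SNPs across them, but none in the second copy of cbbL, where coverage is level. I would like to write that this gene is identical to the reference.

Hold that sentence until you have evidence specific to the second copy. When a long repeat also carries many variants, reads from one copy can align better to the other. They dilute the true allele, and a haploid caller may output nothing. An exchange of reads can leave coverage level, and correct calls can sit beside missed ones. Here is what I would do.

1. Establish the repeat boundaries. Run `nucmer --maxmatch --nosimplify -p self ref.fa ref.fa`, then `show-coords -rTH -I 60 self.delta`. Drop matches of a region to itself and merge the other intervals.
2. Tally variants in 100 bp windows, including pileup differences that were never called. Flag the copies if they are denser than the rest of the genome.
3. Read the base counts along both copies. An identical gene should show almost uniform reference support. Mixtures well above single-copy noise suggest misplaced reads, particularly if one base matches the other copy.
4. Run Medaka with the model matching your basecaller. It may recover the missing SNPs, although the evidence for that is slim, so verify its calls in the next step. Most other callers can fail just as Clair3 does, making their agreement little comfort.
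5. Give most of your effort to separating the copies. Select reads reaching well into unique sequence, preferably at both ends, or use a de novo assembly spanning each region. Count those reads, since your typical read is only half as long as the repeat. Confirm that the mixtures vanish, then compare each consensus with the reference. If they remain, investigate an extra copy or a mixed culture.
6. Claim identity only if the resolved cbbL matches. If you cannot resolve it, write "no variants called; sequence unresolved in a variant-dense repeat."

There is no need to mask your other repeats, as most are called correctly.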